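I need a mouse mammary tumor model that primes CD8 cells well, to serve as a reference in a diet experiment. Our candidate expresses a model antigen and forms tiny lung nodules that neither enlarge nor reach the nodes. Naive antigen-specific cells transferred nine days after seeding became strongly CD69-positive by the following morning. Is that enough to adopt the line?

CD69 reports antigen recognition, which can occur without effector differentiation. Even stable melanoma nodules with tumor-free nodes can activate CD8 cells that mostly never make IFNγ.

Repeat your day 9 transfer with dye-labeled cells, harvest nodes five days later, restimulate with peptide for five hours, and stain for IFNγ. Include unchallenged recipients. Use a day 1 transfer only as a positive control, because injection debris probably inflates it. Division with scant IFNγ would disqualify your reference. Evidence from other systems is inconsistent, so your line needs this direct test.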